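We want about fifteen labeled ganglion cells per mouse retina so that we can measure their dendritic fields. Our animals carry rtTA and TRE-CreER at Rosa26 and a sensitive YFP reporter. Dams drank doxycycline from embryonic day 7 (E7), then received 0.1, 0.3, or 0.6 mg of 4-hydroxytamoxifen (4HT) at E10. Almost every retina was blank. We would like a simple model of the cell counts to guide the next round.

A labeled cell arises when its lineage remains inducible, makes CreER, and recombines after 4HT. The expected count is therefore roughly M × f × r, for M ganglion cells, inducible fraction f, and dose-dependent recombination probability r.

Without doxycycline, f approaches zero after about E5, probably through promoter silencing. Increasing 4HT raises only r, which cannot exceed one, so counts stay near zero.

Preserve f first by starting doxycycline at E3 and continuing through E11, then titrate 4HT at E10. Silencing is inferred, so check by comparing E3 and E7 starts at one dose.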